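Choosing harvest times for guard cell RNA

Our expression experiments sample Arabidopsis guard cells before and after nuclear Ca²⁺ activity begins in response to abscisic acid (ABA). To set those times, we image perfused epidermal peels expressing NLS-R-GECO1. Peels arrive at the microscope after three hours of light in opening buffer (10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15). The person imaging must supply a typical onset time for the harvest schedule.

1. Switch to opening buffer made without CaCl₂ just before recording. Even 20 µM can trigger nuclear peaks, which would suggest a falsely early onset. Use no chelator, and avoid long withdrawal, which could weaken responses.
2. Collect 30 frames at ten-second intervals. Their mean provides the resting fluorescence, F₀.
3. Perfuse 20 µM ABA in that same solution for 45 minutes. Bringing calcium back now would introduce another stimulus.
4. Apply 100 mM CaCl₂ for five minutes to distinguish unresponsive nuclei from failed sensors.
5. Compute (F − F₀)/F₀ and locate each nucleus's first rise and fall of at least 0.5, checking that cutoff against noise. Report the median onset and its spread, because responses are irregular.
6. Give the RNA peels identical buffer changes so that the timing transfers.

Support for omitting calcium is narrow, so validate it before first use. Run both buffers for the whole duration with a vehicle switch, and confirm that ABA still works on wild type. If traces fluctuate without calcium, inspect carryover and focus.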